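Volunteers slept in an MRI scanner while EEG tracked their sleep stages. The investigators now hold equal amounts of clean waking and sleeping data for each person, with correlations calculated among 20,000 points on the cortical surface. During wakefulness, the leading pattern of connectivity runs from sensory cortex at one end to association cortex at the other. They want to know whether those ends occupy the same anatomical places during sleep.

**Question 1. Under what circumstances would standard gradient settings be a poor sole choice?**

They can fall short when the outcome is gradient range across states and the cortex is divided into only about 80 parcels. Retaining 10% then leaves roughly eight entries per row, and normalized angle flattens the affinities. Lost contrast is a plausible, unproven reason why effects can escape detection there yet appear with cosine or much denser matrices.

**Question 2. Is this sleep project such a case?**

No. It asks where a gradient lies on a fine surface mesh. Each row retains about 2,000 connections, and stretching or shrinking the gradient would leave the location of its ends unchanged. Nothing here calls for a wide search over kernels and densities.

**Question 3. Which analysis answers the investigators' question?**

Use ordinary diffusion map embedding with 10% density, normalized angle and alpha 0.5. Match components and signs to a common template. For each person, correlate the waking and sleeping maps and measure the overlap of their highest and lowest tenths. Judge that agreement against split-half agreement within each state.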